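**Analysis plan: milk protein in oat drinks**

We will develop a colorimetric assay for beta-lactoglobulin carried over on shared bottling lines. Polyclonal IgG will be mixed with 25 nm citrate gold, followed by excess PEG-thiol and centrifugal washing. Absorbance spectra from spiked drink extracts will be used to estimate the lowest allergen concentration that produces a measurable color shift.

Spectra will be interpreted only for probes that bind antigen after their last wash, because a flat response could reflect missing antibody. Adsorbed antibody can be undetectable after excess PEG-thiol and washing, as is known for cetuximab, although results differ between laboratories.

We will therefore compare finished probes with antibody-free particles on beta-lactoglobulin dot blots. Probes with strong, specific staining will proceed to calibration. Otherwise, we will remake them with IgG first coupled to the sulfur-terminated linker OPSS-PEG-SVA, budget for losing about half the antibody, and calibrate once that batch passes.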